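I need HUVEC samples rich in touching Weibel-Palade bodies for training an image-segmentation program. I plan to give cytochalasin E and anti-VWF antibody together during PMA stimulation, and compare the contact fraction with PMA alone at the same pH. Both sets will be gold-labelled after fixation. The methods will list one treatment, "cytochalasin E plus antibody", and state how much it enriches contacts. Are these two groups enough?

A hasty write-up would go wrong by saying that cytochalasin E caused the extra contacts. In PMA-stimulated HUVECs the large increase needs both drug and antibody, so trouble arises when the antibody is treated as a mere label and the drug gets the credit. You are naming the combination as your treatment and claiming nothing for either component. PMA alone is the right comparison for that claim, and further groups are unnecessary. Go ahead with your two groups, score them blind, and report the enrichment for the combined treatment.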